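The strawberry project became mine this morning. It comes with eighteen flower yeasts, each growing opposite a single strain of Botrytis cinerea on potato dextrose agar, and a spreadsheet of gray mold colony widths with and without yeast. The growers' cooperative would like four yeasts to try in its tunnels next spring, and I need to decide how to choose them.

These widths cannot tell me whether the mold is dead or just waiting, and a mediocre inhibitor could be lethal. So I'll replate a same-sized, yeast-free plug of Botrytis from each dish and score 100 × its regrowth/control regrowth. I'll also run another Botrytis strain, which might survive the same yeasts, and an inactive yeast, because simply sharing a dish costs some growth. My first picks will largely prevent one strain's recovery and inhibit the other more than that inactive yeast does. A strong but nonlethal inhibitor goes along too, since agar cannot settle which protects berries.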